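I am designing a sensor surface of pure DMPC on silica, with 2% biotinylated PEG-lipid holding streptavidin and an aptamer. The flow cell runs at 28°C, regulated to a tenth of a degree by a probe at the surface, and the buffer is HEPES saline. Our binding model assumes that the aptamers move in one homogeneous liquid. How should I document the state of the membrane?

Temperature drift is the usual concern with DMPC, but regulation at the surface disposes of it.

I would look instead at the narrow margin between your operating point and a transition. DMPC melts near 24°C, and that figure belongs to lipid with nothing attached. When a material is this close to changing state, a modest shift during assembly can carry it across, leaving you with an accurate description of something you no longer have.

In DMPC/DPPC a few degrees above melting, binding neutravidin creates domains under 300 nm across, apparently gel. They are invisible by ordinary fluorescence, and bleached spots refill completely through the surrounding fluid. The mechanism is unknown, and your protein and lipid differ, so for your sensor this is only a suspicion. If it holds, you would be fitting a homogeneous model to a surface full of obstacles.

Assign the phase with the protein attached. Take atomic force microscopy images about 3 µm wide of the bare bilayer at 28°C, add streptavidin and aptamer at your working loading, wait about an hour, and image again. If patches appear, see whether warming removes them reversibly, as it should for gel.

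Then compare diffusion of labelled streptavidin with that on a fully fluid reference, matching support, anchor fraction, loading and temperature. A series with increasing amounts of lower-melting DLPC should locate the fluid plateau. Slower diffusion despite full recovery suggests obstacles, in which case choose a composition well inside the plateau and confirm it by imaging.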